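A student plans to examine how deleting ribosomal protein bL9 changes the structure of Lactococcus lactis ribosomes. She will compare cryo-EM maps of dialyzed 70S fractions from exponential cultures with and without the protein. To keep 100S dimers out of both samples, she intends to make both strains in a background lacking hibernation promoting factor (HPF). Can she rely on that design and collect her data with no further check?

Question 1. Is she guarding against a real problem?

Yes. L. lactis dimerizes its ribosomes through long-form HPF, and there is at least one strain whose dialyzed 70S fraction shows many dimers on grids even during exponential growth. Relying on peak position could leave her confusing effects of pairing with effects of losing bL9.

Question 2. Does removing HPF let her skip inspection?

No. It targets the known dimerization factor and is the right option to try first, but only a grid shows whether her own preparation qualifies. For each dialyzed sample, she should count a few hundred ribosomes away from crowded patches. She should score only partners connected by their small subunits and confirm that arrangement in 2D averages.

Question 3. What should she do with the counts?

A sample with many dimers cannot serve as a monomer reference, though it could offer particles for a dimer map. She should set it aside and recheck the strain and preparation. If both samples have few, she should report those levels and proceed with the bL9 comparison.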